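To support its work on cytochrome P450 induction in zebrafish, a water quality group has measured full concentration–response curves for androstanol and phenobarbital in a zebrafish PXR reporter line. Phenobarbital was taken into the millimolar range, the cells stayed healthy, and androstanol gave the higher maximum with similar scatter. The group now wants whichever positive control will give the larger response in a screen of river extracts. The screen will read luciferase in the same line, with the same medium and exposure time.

A compound's maximal response reflects both its action at the receptor and the cell in which it acts. Rankings can therefore change when reporter results are used to predict enzyme activity in primary hepatocytes, where phenobarbital can overtake androstanol, possibly because the steroid is metabolized. Here the screen uses the cells, conditions and readout that produced the curves. Any compound loss is already built into the data, and the reporter ranking applies directly.

Receptor activation drives luciferase production and saturates with concentration C, giving:

signal = baseline + (maximum − baseline) × f,

where f = C^n/(EC50^n + C^n), EC50 is the half-maximal concentration and n is the Hill slope.

As f approaches one, the control's window approaches maximum minus baseline, so choose androstanol. Rearranging gives C = EC50 × [f/(1 − f)]^(1/n). For 90% of the full response with a slope of one, use nine times the fitted EC50, provided that dose is soluble and tolerated. Put this control and vehicle wells on every plate, and run the screen.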